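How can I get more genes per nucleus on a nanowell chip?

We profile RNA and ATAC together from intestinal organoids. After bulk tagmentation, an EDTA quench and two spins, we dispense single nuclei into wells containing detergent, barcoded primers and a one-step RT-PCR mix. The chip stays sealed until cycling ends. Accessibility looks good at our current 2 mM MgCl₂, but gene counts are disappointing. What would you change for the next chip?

Most people would double the magnesium or extend reverse transcription and pick the highest gene count, but that overlooks a falling ATAC fraction of reads in peaks (FRiP). Your spins probably leave some Tn5 and adapters behind. A sealed well, just like a droplet, traps them with the lysed nucleus, where magnesium can restart cutting and adapters can prime background.

Do move to 4 mM MgCl₂, but supplement the mix before dispensing. You want a final 1 µM of double-stranded decoy DNA, which none of your primers should amplify, to mop up transposase. You also want 0.5 µM of an oligo that pairs with the Tn5 adapter and carries a nonextendable 3′ end. This should bring FRiP back near your present value and keep the extra RNA.

These doses come from droplets, and the explanation is not proven, so test them on your chip. Run the same nuclei at 2 mM and at 4 mM with neither, each and both additives. Downsample equally, compare FRiP and UMIs, and retitrate the blocker if barcoding suffers.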